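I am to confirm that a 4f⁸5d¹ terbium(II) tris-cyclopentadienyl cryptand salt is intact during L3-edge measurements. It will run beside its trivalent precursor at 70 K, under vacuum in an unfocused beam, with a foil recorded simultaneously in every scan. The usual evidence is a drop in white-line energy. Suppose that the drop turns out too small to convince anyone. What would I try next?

Energy drift is the first thing people would blame, but the simultaneous foil lets me correct that scan by scan. The real weakness is that I would be asking a single coordinate to separate two very similar things. When their values nearly coincide, they read as one substance however carefully I measure. Mass spectrometrists meet this in dissolved organic matter, where ions of different composition share one clean peak and it takes their fragments to suggest otherwise.

My pair is terbium(II) and terbium(III). The familiar 7–8 eV drop belongs to an added 4f electron, whereas a 5d electron gives only 0.2–1 eV. An intact salt would therefore resemble its precursor, and I could throw away a good batch, only to get the same spectrum from the next.

I would turn to the rising edge, where the trivalent complex has a faint shoulder that reduction removes. In the second derivative this is a distinct minimum, 2–3 eV below the white-line maximum and separate from the peak's own minimum. I should pack a 1:1 mixture too, since it shows that feature weakened. All three spectra get the same settings and grid, and the lightest smoothing that reproduces the precursor's shoulder between scans. If precursor and mixture show the minimum and my salt does not, at comparable noise, I will report it as predominantly divalent. Then I will compare early and late scans to check that the minimum is not growing in.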